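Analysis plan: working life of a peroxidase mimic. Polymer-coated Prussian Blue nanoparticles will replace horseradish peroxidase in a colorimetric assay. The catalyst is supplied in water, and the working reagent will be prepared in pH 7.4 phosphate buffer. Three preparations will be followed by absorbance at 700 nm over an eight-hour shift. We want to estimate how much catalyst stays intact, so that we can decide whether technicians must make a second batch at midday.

Normalizing to a water dilution is customary, but it would overstate catalyst loss. At pH 7.4, Prussian Blue's band blue-shifts and weakens within seconds, through a reversible equilibrium that destroys nothing. The drop may be around 20%, although it needs measuring for this coating.

Each preparation will therefore supply its own reference, read in the working buffer within one minute of mixing. After subtracting the buffer blank, we will report percent remaining as 100 × A(buffer, time t) / A(buffer, time zero), keeping wavelength, temperature and pH constant.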